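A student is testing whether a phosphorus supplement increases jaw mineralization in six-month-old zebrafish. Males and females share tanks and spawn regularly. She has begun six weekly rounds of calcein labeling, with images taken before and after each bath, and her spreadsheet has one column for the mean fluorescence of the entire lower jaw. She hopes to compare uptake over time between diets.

Calcein fluorescence from an adult zebrafish jaw comes from both bone and the dead caps of breeding tubercles, which are keratinized spikes in the skin.

**1. Why could her spreadsheet mislead her?**

Each side of the jaw bears a disc and a row of tubercles. Any of these can lose its caps and fluorescence within a day, particularly after spawning, and will stain again only 7–14 days later. Weekly sampling can turn this cycle into apparent mineral loss and recovery. Subtracting the image taken before the bath does not help, because caps take up dye during the bath too.

**2. How should she obtain a bone measurement?**

She must exclude tubercles by depth or position. At every session, she should place each anesthetized fish belly up and map them in reflected light and fluorescence, adding a side view.

Next she collects confocal stacks from skin into dentary, with constant settings, a pinhole of about one Airy unit and a reflection channel to show the surface. Orthogonal slices distinguish shallow hollow cones from underlying bone, which brightness cannot do. She sets the boundary separately in each stack, masks the epidermis before projection, and selects bone by landmarks, preferably clear of overlying tubercles.

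With widefield alone, she discards every area that bears tubercles at any session, even unstained ones, plus a margin covering their glow. Background regions must also lie outside that margin.

She then computes F = (mean bone − mean background) / mean fluorescent reference. Uptake is F after staining minus F before.

**3. How can she tell whether it worked?**

She should record spawning and measure the tubercles separately. Bone values that follow theirs, fall suddenly on one side or rebound within two weeks suggest contamination. Masked and unmasked pilot measurements will indicate the bias, whose size is unknown. Because the correction is inferred from anatomy, she should locate the dye in endpoint cryosections and validate against micro-CT or histology.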